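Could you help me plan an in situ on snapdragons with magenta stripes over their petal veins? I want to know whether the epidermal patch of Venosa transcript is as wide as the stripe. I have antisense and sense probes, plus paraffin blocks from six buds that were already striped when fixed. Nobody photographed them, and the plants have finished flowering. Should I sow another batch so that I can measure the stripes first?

Try your blocks first. Snapdragon magenta can survive fixation, dehydration and embedding, disappearing only during dewaxing and later processing. One section can therefore supply both widths, whereas a fresh photograph must be matched to a shrunken slice.

Cut across the veins, mount and dry the sections, and inspect them unstained in brightfield. **Photograph every section you will hybridize while it is still in wax.** Take overviews and close-ups at fixed exposure and white balance, noting position and orientation. Check the pictures before dewaxing, because you cannot retake them.

Hybridize, then photograph the same fields. Align each pair on vascular bundles and distinctive cells, mark stripe and signal edges independently, and count the epidermal cells between them across your buds. Use spare landmarks to estimate alignment error, and leave smaller offsets unresolved.

Colour should be epidermal, absent between stripes and consistent in neighbouring sections. Your sense probe checks for leftover pigment resembling signal. Remember that pigment can outlast transcripts.

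Retention is only a qualitative observation, so check fresh tissue before claiming precision of a few cells. If colour is missing or smeared, photograph new petals with recognizable veins.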